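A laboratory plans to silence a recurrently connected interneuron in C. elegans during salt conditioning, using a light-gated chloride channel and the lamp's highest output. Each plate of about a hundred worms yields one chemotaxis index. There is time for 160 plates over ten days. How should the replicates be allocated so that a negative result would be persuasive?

Before dividing the plates, notice that all of them would sample one treatment strength. Replication reduces uncertainty at that point alone. In a network whose members influence each other, the largest input need not give the largest response, so the rest of the curve remains open.

In fly learning circuits, silencing phenotypes can appear at low light doses and vanish at the highest. The evidence is limited and the mechanism unknown, which makes this only a suspicion for worms. If it applies, however, eighty plates per genotype would give a narrow interval around zero for a neuron that does contribute.

A null at maximum needs lower doses beside it to be persuasive. Assign 128 plates to four intensities, initially 1, 5, 20 and 100 percent, giving sixteen experimental and sixteen genetic control plates at each. Run two plates of every combination daily for eight days, keeping exposure time fixed, measuring irradiance at the agar and checking crawling. Estimate each difference from control with a confidence interval, correct for multiple comparisons, and test the genotype-by-dose interaction. Keep the last 32 plates to repeat any effective dose or, if none emerges, to tighten the widest intervals.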